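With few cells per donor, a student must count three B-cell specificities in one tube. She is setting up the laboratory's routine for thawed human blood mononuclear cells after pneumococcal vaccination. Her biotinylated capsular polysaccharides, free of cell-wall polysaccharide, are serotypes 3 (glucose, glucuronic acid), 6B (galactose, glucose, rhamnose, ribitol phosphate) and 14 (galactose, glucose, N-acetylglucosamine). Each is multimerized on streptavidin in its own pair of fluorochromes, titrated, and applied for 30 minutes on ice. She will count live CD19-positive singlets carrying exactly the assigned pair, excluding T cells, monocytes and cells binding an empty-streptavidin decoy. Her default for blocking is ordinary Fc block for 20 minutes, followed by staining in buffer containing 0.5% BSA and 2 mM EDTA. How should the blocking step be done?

The count requires each polysaccharide to reach its B-cell receptors and to label cells by no other route. Dual colours exclude most fluorochrome binders, the decoy excludes streptavidin binders, and removing cell-wall polysaccharide eliminates a shared antigen.

The sugars might also engage lectins, particularly the galactose-bearing serotype 14. However, EDTA suppresses calcium-dependent lectins, monocytes are excluded, and the main B-cell lectin, CD22, needs sialic acid, which none of these capsules contains. There is little reason to add competing sugars, which could also inhibit genuine binding. BSA carries little biotin to disturb preformed complexes, and staining on ice limits internalization.

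The Fc block is meant to occupy Fc receptors, but ordinary human blocking reagents are often pooled human IgG or serum, with their antigen-binding sites intact. Adults commonly carry antibodies to pneumococcal capsules through colonization or vaccination, so such a pool should be expected to recognize these serotypes. Even if only one part in ten thousand were specific, 100 µg/mL of IgG would supply 10 ng/mL, with binding strengthened by the repeating epitopes.

Those antibodies could mask the probes and lower the count. They could also form immune complexes that attach to FcγRIIb on unrelated B cells. Such cells would be live, CD19-positive, decoy-negative and labelled with exactly the assigned pair, so they would pass every gate. The error would vary with serotype and reagent lot. Washing after blocking would remove free antibody, but could leave some receptor-bound IgG able to capture probe.

The composition of her reagent is unstated, so this is a risk, but one easily avoided when establishing a routine. She should wash the thawed cells into serum-free BSA/EDTA buffer and block for 20 minutes with a defined reagent containing no pooled immunoglobulin or serum, such as recombinant human Fc fragment, then stain as planned.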